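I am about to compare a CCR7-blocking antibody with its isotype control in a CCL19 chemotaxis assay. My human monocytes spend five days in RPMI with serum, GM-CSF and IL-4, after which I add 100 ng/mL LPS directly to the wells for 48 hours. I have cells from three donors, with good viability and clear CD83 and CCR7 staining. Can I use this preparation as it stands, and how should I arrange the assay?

Migration toward CCL19 depends on how much CCR7 dendritic cells acquire as they mature. When TNF-α is the only stimulus, leftover IL-4 holds that receptor down and should be washed away beforehand. You mature with LPS, where IL-4 has little or no effect on CCR7, and your staining confirms that the receptor is there. Keep your preparation as it is.

Harvest the cells and suspend them in RPMI with 1% human albumin. Divide each donor's sample into untreated, isotype and blocking antibody groups, matching the antibody concentrations and preincubating as the supplier recommends. Load equal numbers of live cells onto 8 µm inserts, in replicate, above either 500 ng/mL CCL19 or assay medium. Count the cells in the lower chambers after five hours.

For each group, subtract its medium-only count from its CCL19 count to obtain specific migration. Percent inhibition is 100 × (1 − specific migration with blocker ÷ specific migration with isotype). Calculate this within each donor, and use the untreated group to see whether the isotype has any effect itself.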